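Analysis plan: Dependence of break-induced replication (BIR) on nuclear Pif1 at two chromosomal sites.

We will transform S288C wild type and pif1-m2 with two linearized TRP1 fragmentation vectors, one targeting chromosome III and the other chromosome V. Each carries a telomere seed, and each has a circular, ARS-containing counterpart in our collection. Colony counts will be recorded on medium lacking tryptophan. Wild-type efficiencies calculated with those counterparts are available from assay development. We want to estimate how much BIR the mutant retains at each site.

Normalization. All efficiencies will use pRS314, a CEN/ARS TRP1 plasmid lacking telomeric sequence. The circular counterparts retain their seeds, and such circles can fail to transform pif1-m2 despite requiring no repair. Using them could leave efficiency undefined or overstate residual BIR.

Calculation. Aliquots of each competent preparation will receive 100 ng of one linear vector or pRS314. Each count will be divided by its fraction plated. Efficiency will equal the corrected linear count divided by the corrected pRS314 count. Retained BIR will equal mutant efficiency divided by wild-type efficiency at the same site, summarized over four independent experiments.

Reference values. Wild type will be measured afresh in every experiment. Development values will be excluded, because changing the control plasmid shifts the ratios.

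Checks. Raw control counts will be reviewed by genotype before any division. Since the incompatibility has been reported for only one vector, a pilot will compare our circles with pRS314 and set dilutions. Mutant transformations with seeded circles will be plated in full. We will attribute any failure to the seed only after testing the same backbone without it.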